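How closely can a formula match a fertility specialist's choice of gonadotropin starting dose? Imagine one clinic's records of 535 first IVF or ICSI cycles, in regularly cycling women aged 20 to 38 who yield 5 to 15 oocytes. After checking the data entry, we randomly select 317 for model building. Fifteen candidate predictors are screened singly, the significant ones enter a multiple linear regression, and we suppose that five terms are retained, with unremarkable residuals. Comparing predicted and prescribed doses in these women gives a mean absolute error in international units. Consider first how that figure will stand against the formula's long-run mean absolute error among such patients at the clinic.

Your error figure comes from the same 317 women who determined the coefficients, so the formula has fitted some of their chance variation. The question is how much. With five terms and an intercept, in-sample errors shrink by roughly 1% relative to the underlying scatter, while errors in new patients grow by roughly 1%, giving a gap near 2%. Choosing the five from fifteen adds some optimism, but even charging the model for all fifteen gives only about 5%. A seriously misleading figure would need far fewer women or a much wider search.

That arithmetic was developed for independent observations of a continuous outcome with reasonably even scatter. Using only first cycles means no woman is counted twice. Prescribed doses, however, come in steps, often clustering at values such as 150 and 225 IU, so a straight-line formula cannot reproduce them exactly. That mismatch affects present and future patients alike, and the unremarkable residuals give no reason to think that a few extreme cases are driving the fit. It may raise the error, but should barely widen the gap.

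Restricting the records to women who yielded 5 to 15 oocytes would matter if you applied the figure to everyone starting treatment, since yield is unknown when the dose is chosen. You are asking about the same kind of patient at the same clinic, though, so the random sample represents your target as long as prescribing habits hold.

I would expect the figure to be a close, slightly optimistic estimate of the long-run mean absolute error, low by roughly 2 to 5% on average. An apparent error of 25 IU, for example, would suggest about 26 IU in the long run. Sampling uncertainty is itself roughly 4%, so your particular figure could fall on either side. Applying the frozen formula to the remaining 218 women should give a similar value, free of the fitting optimism.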